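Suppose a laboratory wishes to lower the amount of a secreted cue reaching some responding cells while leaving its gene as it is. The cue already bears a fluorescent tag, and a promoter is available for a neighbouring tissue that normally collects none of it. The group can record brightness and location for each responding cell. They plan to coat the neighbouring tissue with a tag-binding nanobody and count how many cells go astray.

Follow the events that produce a stray cell. The neighbour binds the cue, less reaches the responder, and guidance fails. A count reports only the last event, so each earlier one needs its own observation.

Binding comes first. Recognising a tag on one protein does not ensure that a nanobody will hold another, and an empty trap leaves development deceptively normal. Image the neighbour with and without the binder, subtracting autofluorescence. If it gains no signal, replace the nanobody with a single-copy transgene encoding the receptor isoform for that cue, and image again. This relies on a natural interaction, though it cannot intercept cues passed only through cell contacts.

Reduced delivery comes second. Brightness reflects both supply and distance from the source, so strays may be dim merely because they strayed. Compare only properly placed cells of the same stage, using a Mann–Whitney test.

Failure comes last, and only where too little cue remains. Muscle expressing EGL-15(5A), for example, displaces roughly half of nematode sex myoblasts. Other systems need their own check, and successful arrivals do not show that dispersal is dispensable.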